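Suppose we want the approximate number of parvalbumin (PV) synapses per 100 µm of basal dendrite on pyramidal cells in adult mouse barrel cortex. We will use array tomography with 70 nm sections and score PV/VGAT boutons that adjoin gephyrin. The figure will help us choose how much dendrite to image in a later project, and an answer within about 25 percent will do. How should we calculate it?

Begin with a dendritic length L, in micrometers, bearing N true PV synapses. A synapse enters our tally only if its gephyrin is detected, which happens with probability p. The expected tally is C = pN, so the measured density, D = 100C/L, falls short by the fraction 1 − p.

On dendrites in this preparation, p is near 0.9. On somata it is only about 0.67 to 0.8. Dividing a somatic density by a dendritic one would thus multiply the true ratio by roughly 0.74 to 0.89, which is why that comparison must identify synapses without demanding gephyrin.

Our formula contains no somatic term. Only the dendritic p applies, and it leaves us about 10 percent low. A true density of 20 per 100 µm would read as about 18, comfortably inside our 25 percent allowance.

We therefore keep the conventional rule. Trace dendrites from several cells and animals, sum their lengths, count each gephyrin-apposed PV/VGAT bouton once across sections, and use 100C/L to plan the imaging.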